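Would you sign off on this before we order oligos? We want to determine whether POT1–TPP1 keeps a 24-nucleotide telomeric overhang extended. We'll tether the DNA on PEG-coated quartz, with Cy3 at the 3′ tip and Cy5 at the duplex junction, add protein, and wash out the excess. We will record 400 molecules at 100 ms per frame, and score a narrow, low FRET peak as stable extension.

The step I question is the inference from "far from this point" to "far from the whole structure". An end can return close to a structure while missing the particular point being watched. If sensitivity drops sharply over that small offset, a large rearrangement leaves only a modest trace.

In your design, the watched point is the junction and the structure is the entire duplex. POT1–TPP1 complexes can show wide excursions with an acceptor a few base pairs inside. The evidence on how much other labelling conceals is less direct for this complex than for POT1 alone, but your likely error is to call a mobile overhang static.

So it isn't ready yet. Persistently low FRET between tip and junction is insufficient evidence against looping. Add two acceptor strands to the order, labelled about four and eight base pairs into the duplex, and run all three identically. Each needs its own bare-DNA and bound baseline. Keep your frame time and washout, but go through the 400 traces per construct individually, because pooling buries brief spikes. Report the dynamic fraction, compare the distributions from those dynamic traces, and decide about extension only once you have seen all three positions.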